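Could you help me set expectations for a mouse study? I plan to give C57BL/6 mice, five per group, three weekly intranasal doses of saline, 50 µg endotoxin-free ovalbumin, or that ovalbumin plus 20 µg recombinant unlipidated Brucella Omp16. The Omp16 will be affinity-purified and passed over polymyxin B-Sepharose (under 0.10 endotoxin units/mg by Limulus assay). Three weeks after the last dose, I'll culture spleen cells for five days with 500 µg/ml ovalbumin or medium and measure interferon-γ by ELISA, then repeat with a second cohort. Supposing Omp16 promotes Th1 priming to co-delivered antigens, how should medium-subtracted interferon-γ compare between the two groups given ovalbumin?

Medium-subtracted interferon-γ should be clearly higher in the ovalbumin plus Omp16 group than with ovalbumin alone, which should stay at or near the saline level. The direction should repeat in your second cohort, although the absolute concentrations may differ.

Clean soluble ovalbumin given intranasally primes poorly and tends to favour tolerance. If Omp16 promotes Th1 priming, those mice will carry more ovalbumin-specific Th1 memory cells, some of which will be in the spleen three weeks after the last dose. Five days with ovalbumin lets these cells expand and secrete interferon-γ, and subtracting each mouse's medium wells removes spontaneous release.

With a recombinant protein, I would ask whether carried-over bacterial material could supply the adjuvant effect instead. At under 0.10 endotoxin units/mg, however, a 20 µg dose contains less than 0.002 units, or roughly 0.2 pg of endotoxin. Nasal adjuvant effects generally take nanogram to microgram amounts, so you are thousands of times below that range. The Limulus assay does not cover every bacterial product, but the protein is unlipidated and affinity-purified, and nothing here suggests an active amount of anything else. Omp16 is also absent from the recall cultures, so the preparation cannot stimulate those wells directly.

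Compare the two ovalbumin groups using each mouse as one replicate. A higher response in both cohorts would support Omp16 acting as a Th1-promoting nasal adjuvant.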